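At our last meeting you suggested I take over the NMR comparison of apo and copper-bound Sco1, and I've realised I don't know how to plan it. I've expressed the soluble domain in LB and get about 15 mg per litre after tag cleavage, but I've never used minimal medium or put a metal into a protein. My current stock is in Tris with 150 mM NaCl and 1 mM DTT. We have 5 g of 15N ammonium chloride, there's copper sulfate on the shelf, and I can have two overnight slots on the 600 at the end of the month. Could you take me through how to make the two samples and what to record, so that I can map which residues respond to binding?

Compare 15N HSQC spectra of apo and Cu(I) Sco1. Copper sulfate alone gives paramagnetic Cu(II), which erases peaks near the site. Rehearse the loading on unlabelled protein first.

1. Grow 2 litres of M9 with 1 g/L labelled ammonium chloride and 4 g/L glucose, inducing as usual. Budget for half your LB yield.
2. Purify, reduce with 5 mM DTT for an hour, then desalt into degassed 50 mM phosphate, pH 7, ideally in a glovebox. DTT competes for copper.
3. Make two 550 µL samples at about 0.3 mM with 10% D2O.
4. Slowly add one equivalent of tetrakis(acetonitrile)copper(I) hexafluorophosphate in acetonitrile to one (order it now), and matching solvent to the other. Copper sulfate with excess ascorbate is a fallback, but reduction may be incomplete. Seal both under nitrogen or argon. Any orange colour indicates Cu(II). Copper in air can oxidise the cysteines, which also moves peaks, so if air gets in, strip an aliquot and compare its free thiols with the apo sample's.
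5. On night one, record both HSQCs at 298 K, allowing an hour or two each. Keep night two for repeats or a 15N NOESY-HSQC to resolve ambiguous assignments.
6. Plot combined shift changes by residue, scaling nitrogen by 0.2, and map outliers and vanished peaks onto the structure.

Check the BMRB today for assignments and match their conditions, because assigning from scratch needs carbon labelling and more time.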